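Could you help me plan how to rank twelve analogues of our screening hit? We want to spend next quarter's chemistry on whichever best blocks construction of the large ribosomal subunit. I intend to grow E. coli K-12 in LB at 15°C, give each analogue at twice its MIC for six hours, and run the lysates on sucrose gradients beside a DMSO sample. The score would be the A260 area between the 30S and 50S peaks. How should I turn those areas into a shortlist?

First establish what that area represents. Under your conditions, vancomycin, which targets the cell wall, gives a particle near 40S, just where 50S precursors run. The evidence covers only that condition and the particle is unidentified, but your score could reward activity unrelated to direct assembly inhibition.

Measure MICs and doubling time at 15°C. Run DMSO, vancomycin and chloramphenicol alongside the analogues, matching times and MIC multiples. Add [14C]-uridine with each treatment, and record radioactivity and A260 at one and six hours. Wherever vancomycin shares the peak, its position cannot show a specific defect, so try the earlier comparison first.

For promising analogues, look for unprocessed 23S rRNA by primer extension against matching DMSO fractions, and for missing late-binding proteins by mass spectrometry. After three hours' labeling, wash out the drug and chase with a 1000-fold excess of unlabeled uridine, beside a DMSO chase. Productive precursors become 50S and 70S, while persistence is inconclusive. These tests aren't known to exclude the vancomycin particle, so keep that control throughout.

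Shortlist only analogues supported by the controls, composition and chase that also spare bulk translation, cell-free translation and ribosomal protein synthesis.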